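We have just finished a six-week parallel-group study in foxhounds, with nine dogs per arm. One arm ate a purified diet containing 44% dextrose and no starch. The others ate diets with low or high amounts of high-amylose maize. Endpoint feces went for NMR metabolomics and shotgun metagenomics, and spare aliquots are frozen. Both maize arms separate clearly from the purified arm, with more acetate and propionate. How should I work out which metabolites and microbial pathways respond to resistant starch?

Find out first whether the purified arm had diarrhea. A diet that is nearly half dextrose can cause it, probably osmotically, and fatty acids can then fall by more than half while many taxa shift. NMR and shotgun sequencing will record that disturbance, and a maize-versus-purified test would credit it to resistant starch. Reports from different labs disagree, so check it in your own animals.

1. Get the husbandry records and tabulate stool scores, intake and weight change by arm. Look for 3.5–4 on a scale from 1 (liquid) to 5 (hard). Don't rely on collected fecal mass, because liquid stool gets lost.
2. Dry some spare aliquots and calculate concentration per gram dry matter as wet concentration divided by dry matter fraction. This removes dilution, but leaves the other effects of diarrhea.
3. Assay resistant starch in the finished foods. Account for free glucose, which glucose-based assays can count as starch, and treat the values as rough guides to what reaches the colon.
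4. Compare each pair of arms. If the maize arms overlap and share the same differences from the purified arm, suspect the purified diet.
5. Interpret diversity with the clinical signs, because it can rise during diarrhea.
6. Let the stool records settle the analysis. If control stools were normal, keep that arm. If they were diarrheic, report this as the likely reason for the separation and build your metabolite and pathway lists from high versus low maize, provided both were tolerated. If there are no records, state that diarrhea remains a likely explanation.

The resulting lists may be short. That would describe your dose range without showing that resistant starch is ineffective.

Next time, make the control from pregelatinized starch and pilot it, since its tolerance also needs confirming. I can't offer an established safe level of dextrose.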